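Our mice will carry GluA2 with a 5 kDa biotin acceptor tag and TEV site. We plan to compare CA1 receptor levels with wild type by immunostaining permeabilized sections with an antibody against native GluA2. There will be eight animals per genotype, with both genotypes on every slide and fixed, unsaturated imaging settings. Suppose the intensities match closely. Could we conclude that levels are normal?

Most people would ask about staining batches, but your shared slides take care of that.

You are also comparing a modified protein with its original, which can mislead when a method registers the two differently. On Western blots, this tag can smear GluA2 and make a normal amount look deficient, so blots should be judged from TEV-cleaved samples of both genotypes, run beside mock digests.

That unexplained deficit belongs to the blot, however, and you will measure in tissue. Staining against the native protein is the very method used to check such blots independently. Go ahead as planned, average within each animal, and report the ratio with its confidence interval. A narrow interval around one supports normal levels in CA1.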